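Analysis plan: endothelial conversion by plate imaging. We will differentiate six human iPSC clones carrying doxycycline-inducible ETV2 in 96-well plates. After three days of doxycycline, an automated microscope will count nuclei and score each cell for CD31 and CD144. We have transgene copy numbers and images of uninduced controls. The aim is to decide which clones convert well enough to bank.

Each well's score arises from both the clone and its culture conditions, and the base medium has a large effect. A good clone may exceed nine-tenths double-positive in plain DMEM/F12, yet reach about four-fifths in mTeSR and only a third in LaSR. Screening in a familiar differentiation medium could therefore discard useful clones.

Wells will be seeded on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm². The next day, the nearly confluent layers will receive plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Insulin is excluded because it lowers purity.

The primary outcome is double-positive cells divided by all cells scored. Falling counts are expected and will not disqualify a clone. Yield per seeded cell will be assessed on day 5, after replating sister wells into endothelial growth medium on day 3.

Support for these conditions comes from few lines, and laboratories report mixed results. We will therefore include matched mTeSR and LaSR wells, and review medium and density before attributing any failure to silencing.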